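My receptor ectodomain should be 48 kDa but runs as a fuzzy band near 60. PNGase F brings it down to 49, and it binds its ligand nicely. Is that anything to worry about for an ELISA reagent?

No, that is normal for a glycosylated ectodomain. The PNGase F shift shows that N-linked glycans account for nearly all the extra apparent mass, and their variation makes the band fuzzy. The remaining 1 kDa is within the error of a gel, and ligand binding is good evidence of proper folding.

Use it with the glycans on, since they often help solubility and stability. For direct coating, 1 to 2 µg/mL in PBS overnight at 4 °C is a good starting point. If you measure concentration by A280, use the sequence-derived extinction coefficient and the 48 kDa polypeptide mass. Freeze single-use aliquots and keep a few to compare binding curves with your next batch, as glycosylation can vary between preps.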